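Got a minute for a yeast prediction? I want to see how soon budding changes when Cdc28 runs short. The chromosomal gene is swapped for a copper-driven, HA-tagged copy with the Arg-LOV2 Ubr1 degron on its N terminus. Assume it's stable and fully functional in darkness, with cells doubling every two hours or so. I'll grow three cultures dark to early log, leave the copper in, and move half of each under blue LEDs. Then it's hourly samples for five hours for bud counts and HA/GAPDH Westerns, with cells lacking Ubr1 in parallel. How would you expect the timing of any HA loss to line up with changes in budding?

With copper still present, synthesis continues, so I am asking how quickly light can lower the existing pool. My first worry is that the degron might catch only chains still being translated. Mature Cdc28 would then disappear mainly by dilution, leaving roughly half after two hours and a fifth after five, and budding might barely change. But LOV2 must fold and bind its flavin to sense light, and the mature domain can be activated repeatedly. Ubr1 can also act on finished proteins. The old pool should therefore be vulnerable unless the tag is buried, and I see no particular reason to expect that for an appended N-terminal domain.

Next I consider how closely budding tracks abundance. Cdc28 is normally in excess over its cyclins, so a good deal can go before it becomes limiting. Cells that already have buds will also keep them for a while, and those short of mitotic kinase activity may stall budded. That delays and mixes the phenotype, so I would score unbudded, small-budded and large or elongated-budded cells separately.

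Could blue light itself slow the cycle? At moderate intensity and steady temperature I expect little effect over five hours, and the illuminated cells lacking Ubr1 would reveal it.

I expect HA loss to come first, with budding changes following. As a rough estimate, HA/GAPDH should be clearly down by the first or second hourly sample. Small new buds should become scarcer around then or shortly afterwards, with an obvious shift over about two to four hours towards enlarged unbudded cells and some stalled or elongated-budded ones. Hourly sampling may put the first signs of both in the same sample. The dark halves and the cells lacking Ubr1 should retain HA and keep budding.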